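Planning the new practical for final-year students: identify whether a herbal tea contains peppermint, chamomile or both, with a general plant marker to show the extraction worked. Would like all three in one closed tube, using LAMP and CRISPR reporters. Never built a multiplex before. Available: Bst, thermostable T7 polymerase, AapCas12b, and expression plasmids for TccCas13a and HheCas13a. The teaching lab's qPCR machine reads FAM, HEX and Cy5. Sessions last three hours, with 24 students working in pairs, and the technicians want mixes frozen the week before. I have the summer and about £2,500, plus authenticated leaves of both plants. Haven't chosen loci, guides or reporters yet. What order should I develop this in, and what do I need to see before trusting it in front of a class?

First test whether the three enzymes can be read separately. Activated AapCas12b can cut RNA reporters, including TccCas13a's mixed-base one, but tends to spare poly(U). This varies between setups, so purify both Cas13s, then screen each enzyme against every reporter using synthetic targets in LAMP buffer at about 56 °C. Check that HheCas13a also works during amplification.

Plan on Cas12b with poly(T) DNA for one herb, HheCas13a with poly(U) for the other, and TccCas13a with mixed-base RNA for the plant control. Crosstalk into the control is tolerable, since either herb proves extraction worked. No signal anywhere means invalid. If TccCas13a leaks into poly(U), lower that reporter's concentration.

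If that hasn't worked within a month, read the plant control with a Cy5 strand-displacement LAMP probe, provided the herb channels separate, or use two Cas12b/TccCas13a tubes, each detecting one herb with Cas12b plus the control. Two tubes is the safest option for your budget.

Meanwhile, design two or three primer sets per target, trying ITS for the herbs and rbcL for the control. Cas12b needs a TTN PAM, and each Cas13 target needs a T7 promoter on an inner primer. Expect peppermint to be hard to distinguish from spearmint, one of its parents.

Get each assay working alone, then in pairs, then together, reducing the control primers if they dominate. Move to real teas early, diluting extracts tenfold to relieve inhibition.

Before teaching, I'd want correct calls on each herb even in abundance, 1:10 blends both ways and an unrelated tea, plus 20 clean blanks and at least 19 of 20 blinded teas right. Use mixes frozen for two weeks, with primers stored separately. Finally, have a novice rehearse it within three hours, and keep spare extracts ready. Students should never open finished tubes.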